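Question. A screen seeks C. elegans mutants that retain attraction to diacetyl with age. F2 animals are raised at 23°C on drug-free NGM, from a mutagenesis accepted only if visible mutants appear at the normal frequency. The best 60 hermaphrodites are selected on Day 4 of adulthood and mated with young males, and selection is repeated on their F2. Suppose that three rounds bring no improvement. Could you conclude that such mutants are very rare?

Model answer. Weak mutagenesis is the obvious suspect, but the requirement for visible mutants rules it out.

The greater difficulty is that parents are chosen near the end of their reproductive lives. Selection enriches a trait only through descendants, so when few of the chosen breed, chance and late fertility decide what is passed on. A rare variant can be identified correctly and still vanish.

Here the hermaphrodites have almost exhausted their own sperm. Males replace it, but there is no assurance that all 60 will reproduce. A flat result could therefore reflect mutants found and then lost, and would make them seem rarer than they are. Without recovery counts, the conclusion is unsafe.

Keeping the plates drug-free throughout also forgoes offspring. Although FUdR is normally used to prevent progeny, a brief early exposure followed by withdrawal can give more progeny from mated Day 4 hermaphrodites than mating alone. This is an observation with limited support and no known mechanism.

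First compare pulsed and untreated wild type, each with and without males, on Day 4. Count viable offspring per hermaphrodite and the fraction producing any, and use these to decide whether 60 is enough. Then repeat the screen with 25 µM FUdR from 48 to 72 hours after egg preparation. Wash onto seeded, drug-free plates, select without azide at 144 hours, and mate with unmutagenized Day 1 males, repeating the pulse every round.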